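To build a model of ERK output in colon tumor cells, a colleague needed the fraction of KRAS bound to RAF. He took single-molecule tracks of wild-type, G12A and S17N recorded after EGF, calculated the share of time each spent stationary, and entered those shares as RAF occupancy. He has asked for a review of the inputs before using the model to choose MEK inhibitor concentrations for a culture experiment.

These inputs need revising before any concentrations are chosen. They credit every stop to RAF, although KRAS also stops on upstream activators. Following EGF, SOS1 can be stationary for roughly twice the share of time that BRAF is. S17N binds SOS1 tightly and effectors poorly, so the model could assign the strongest ERK drive to the inactive variant and distort the fitted inhibitor response.

He should track SOS1 and BRAF with the same EGF dose and timing, and write each variant's trapped fraction approximately as:

p(free)f(free) + p(SOS1)f(SOS1) + p(RAF)f(RAF)

Here each p is a share of time, the shares sum to one, and each f is that state's trapped fraction. Receptor-inhibited wild-type gives an approximate f(free). One trapping value cannot determine both bound shares, so he needs GTP pull-downs and two-color imaging with each partner, referenced to an inert membrane protein, to constrain them.

Support for the SOS1 explanation is correlative and varies between labs. He should check whether SOS1 depletion lowers S17N trapping in this line, then refit the model.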